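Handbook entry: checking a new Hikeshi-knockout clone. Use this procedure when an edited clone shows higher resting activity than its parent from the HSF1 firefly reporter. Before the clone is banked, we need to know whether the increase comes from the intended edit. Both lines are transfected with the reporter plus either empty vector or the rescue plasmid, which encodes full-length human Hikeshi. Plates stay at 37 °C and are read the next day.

1. Note what the rescue plasmid supplies. Trouble arises when ordinary Hsc70 is used to compensate for missing Hikeshi, because it stays mainly outside the nucleus and can increase the light, perhaps by protecting luciferase. This plasmid restores the carrier itself and adds no surplus chaperone. The routine rescue comparison is therefore suitable, and nothing needs retargeting.
2. Keep total DNA and cell number equal across wells, since either can change reporter output.
3. Confirm Hikeshi expression by immunoblot, so that a failed transfection is not mistaken for a failed rescue.
4. Subtract background, apply the usual transfection normalization, and divide the rescued value by the empty-vector value for each line. The parent shows whether the plasmid has an effect unrelated to the edit.
5. Repeat on three separate days, because wells on one plate are not independent experiments.
6. Accept a consistent fall toward the parental level as evidence that Hikeshi loss caused the increase. If the signal stays high despite good expression, examine another clone, since this one may carry an unrelated change.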